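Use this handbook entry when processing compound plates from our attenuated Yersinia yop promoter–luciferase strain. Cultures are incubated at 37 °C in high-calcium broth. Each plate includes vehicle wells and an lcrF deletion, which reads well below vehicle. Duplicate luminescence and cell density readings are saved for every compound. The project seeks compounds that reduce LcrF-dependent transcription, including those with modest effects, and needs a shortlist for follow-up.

1. Check what the signal depends on. Reporters can miss modest secretion inhibitors in low calcium, where feedback apparently needs a strong block. Our high-calcium medium switches that feedback off, and transcription is itself the target, so select by reporter as usual.
2. Divide light by density, because fewer cells give less light.
3. Calculate 1 − (compound − deletion)/(vehicle − deletion), and shortlist repeatable decreases beyond replicate noise. Library-wide secretion measurements are unnecessary.
4. Check hits for toxicity, luciferase inhibition, effects on unrelated genes and reduced virulence plasmid copy number, since each can mimic specific repression.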